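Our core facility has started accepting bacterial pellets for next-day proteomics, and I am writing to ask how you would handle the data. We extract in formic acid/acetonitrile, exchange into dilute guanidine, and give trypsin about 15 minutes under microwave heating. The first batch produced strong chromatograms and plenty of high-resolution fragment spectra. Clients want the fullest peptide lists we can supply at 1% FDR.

Spectra from such preparations come from proteins that trypsin had little time to cut. Many products retain several internal lysines or arginines, and these long peptides can outnumber the finished ones. The instrument fragments them, but software restricted to two missed cleavages omits many of their sequences without warning.

Make five your starting limit. Expect roughly two to three times the peptides, whereas stopping at three may sacrifice about a third of the attainable list.

Begin by converting every fragmented precursor, assigned or otherwise, to M = z × (m/z − 1.0073). Substantial numbers above 3,000 Da point to partial digestion. Extend the mass cutoff to around 6,000 Da, and relax length and charge cutoffs accordingly.

Support for the expected gain covers few species and little software, so verify it locally. On typical files, vary only the limit, from two through five and onward if yields keep growing. Adopt the smallest value that approaches the maximum for this whole service.

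Before reporting, examine the added matches for extra uncleaved sites, clear separation from decoys and correctly assigned isotope envelopes.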